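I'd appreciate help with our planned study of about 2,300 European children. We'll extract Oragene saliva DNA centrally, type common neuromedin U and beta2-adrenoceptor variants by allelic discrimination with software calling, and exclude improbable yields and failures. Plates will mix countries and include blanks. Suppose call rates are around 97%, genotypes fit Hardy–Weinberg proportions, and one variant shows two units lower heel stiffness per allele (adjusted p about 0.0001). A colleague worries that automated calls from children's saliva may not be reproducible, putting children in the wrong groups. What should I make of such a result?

The colleague's concern depends on whether calling errors differ between children with higher and lower stiffness. Saliva varies in yield and bacterial DNA content, but allelic discrimination compares two human-specific signals within the same well, so DNA quantity largely cancels. Poor samples usually fail to be called. A 97% call rate and Hardy–Weinberg agreement do not prove reproducibility, but they argue against widespread allele dropout. Error rates for common variants are typically around 1% or less, which would shrink the estimate by only a few percent. Errors unrelated to stiffness weaken an association and are very unlikely to manufacture this one.

That cancellation could fail if poor samples came from one country or age group with different stiffness. Central extraction and mixed plates largely break the link between country and batch, and adjustment for age and country would address most of the remainder. Losing 3% of calls would require strong selection on both genotype and stiffness to produce two units per allele.

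Ancestry could also differ between genotype groups, however accurate the calls. Country adjustment removes the main component, and similar estimates within countries would make substantial confounding less likely.

The result should be read as a credible association of about two units lower stiffness per allele, with a rough 95% interval of one to three, and it would survive correction for a modest candidate panel. Retyping 5–10% of samples would document concordance, but miscalling is an unlikely explanation. The association alone would not establish that this variant, rather than a linked one, is causal.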